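Can an enzyme run without fuel? A shortened DNA-unwinding enzyme can seem to, working with no added ATP even after overnight dialysis. It probably carries bound nucleotide through purification, an idea to check by dialysing further and retesting with and without ATP. Changing the liquid around a sample need not remove what the sample holds.

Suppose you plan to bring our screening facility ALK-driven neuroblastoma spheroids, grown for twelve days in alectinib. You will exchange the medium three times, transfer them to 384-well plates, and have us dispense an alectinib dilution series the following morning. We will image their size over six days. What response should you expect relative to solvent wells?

Your reference wells will have been steeped in the compound under test. Anything they keep from that exposure leaves less for a new dose to do. The spheroid corresponds to the enzyme, and your medium changes to its dialysis. The curve may therefore be shallow partly because the solvent wells are inhibited too, making the survivors seem more tolerant than they are.

We can't say that this happens in your model. In lung cancer persisters, however, ALK is still suppressed a day after alectinib withdrawal, with drug retention a plausible but unproven explanation.

Please don't count washed wells as a drug holiday until you have measured the target. Using your exact transfer procedure, collect spheroids on days 0, 1, 3, 7 and 15, covering dosing and readout. Compare their phospho-ALK to total ALK ratio with those of untreated and continuously treated spheroids. Phospho-ERK won't do, because other receptors can restore it. Then book plates for both freshly washed spheroids and those at the first sampled recovery.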